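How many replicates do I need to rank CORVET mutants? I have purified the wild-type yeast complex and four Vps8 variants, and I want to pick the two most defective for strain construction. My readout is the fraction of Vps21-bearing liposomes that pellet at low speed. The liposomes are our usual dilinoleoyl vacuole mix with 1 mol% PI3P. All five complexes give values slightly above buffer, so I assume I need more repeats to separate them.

More repeats are unlikely to help, because your wild type is barely tethering. Vacuole mixes with 1–2 mol% PI3P suit HOPS, but yeast CORVET needs five to ten times as much. On your membranes, a healthy complex and a dead one can look alike.

Remake the liposomes with 10 mol% long-chain PI3P, taking the additional nine points out of PC. The remainder should be 37.6% PC, 18% PE, 4.4% PS and 2% PA, all dilinoleoyl, plus 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. Don't offset the cost by dropping to PC/PE, which fails even with high PI3P.

Test wild type first, calculating 1 − (supernatant fluorescence after the spin / fluorescence before). Once it clearly exceeds both buffer-only and Rab-free samples, run every variant on that liposome batch at equal protein concentration. Use the scatter in those data to choose your replicate number, and only then rank the mutants.

Ten percent is a thinly documented working level, so check it with a wild-type PI3P titration if you can.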